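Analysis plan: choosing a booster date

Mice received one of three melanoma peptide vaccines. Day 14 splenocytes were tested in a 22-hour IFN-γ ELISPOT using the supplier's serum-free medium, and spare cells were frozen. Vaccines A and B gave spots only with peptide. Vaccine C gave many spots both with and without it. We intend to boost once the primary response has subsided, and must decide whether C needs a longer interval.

The booster decision will wait until C's no-peptide counts are explained. Serum-free media can contain proteins, and one vaccine may prime cells that react to an ingredient. Clean wells for A and B therefore cannot show that C's cells were active at harvest.

We will thaw cells from all groups and divide each mouse's sample between the supplier's medium and RPMI containing 2 mM glutamine, 0.1 mM nonessential amino acids, and standard pyruvate and penicillin-streptomycin, without serum, albumin or substitutes. Repeating the original medium controls for freezing. Each arm will test 400,000 cells per well for 22 hours with no peptide, irrelevant peptide and matching peptide (20 µg/mL). Specific response will equal matching-peptide minus no-peptide spots.

- If background returns only in the supplier's medium and specific responses survive in RPMI, we will use RPMI data throughout. The original counts will not justify delaying the boost.
- If both signals disappear, we will check viability and a positive control.
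- If background persists in both media, ongoing activation becomes more plausible, though unproven, and we will sample later before scheduling.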